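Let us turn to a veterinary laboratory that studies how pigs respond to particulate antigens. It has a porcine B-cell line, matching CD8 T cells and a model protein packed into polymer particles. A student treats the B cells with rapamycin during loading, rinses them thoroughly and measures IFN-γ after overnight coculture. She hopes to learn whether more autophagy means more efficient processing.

What should she be ready for? She should be ready for less cytokine. Human B-cell lines given rapamycin can become poorer stimulators even after rinsing, while their survival, uptake and MHC-I seem fine. The evidence is slim and may not transfer to pigs, so she needs a pilot.

The crucial addition is the minimal peptide, which skips processing altogether. She runs it beside the particles, with vehicle and at every drug dose, choosing antigen amounts that give similar responses below saturation.

Now imagine that the drug halves her particle response. You might blame processing. But if it also halves the peptide response, general suppression could account for everything. To separate the two, she takes the natural log of the drug-to-vehicle ratio for particles and subtracts the same quantity for peptide. She tests that difference against zero over independent experiments, assuming suppression affects both arms proportionally.

Finally, she measures uptake of labelled particles, because swallowing more or less antigen also shifts that difference. Only what uptake cannot explain is a candidate for processing.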